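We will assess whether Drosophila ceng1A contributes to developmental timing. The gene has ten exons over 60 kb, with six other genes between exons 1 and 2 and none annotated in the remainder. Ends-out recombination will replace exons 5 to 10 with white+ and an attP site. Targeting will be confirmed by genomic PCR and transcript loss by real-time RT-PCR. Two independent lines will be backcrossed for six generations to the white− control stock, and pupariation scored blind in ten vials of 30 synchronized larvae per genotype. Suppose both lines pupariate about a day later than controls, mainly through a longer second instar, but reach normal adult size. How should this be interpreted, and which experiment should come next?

If this conclusion proved wrong despite clean PCR and RT-PCR, the likeliest cause would be something both lines share besides loss of ceng1A. The six nested genes are the obvious candidates, since a deletion or inserted marker could alter their expression. However, they lie between exons 1 and 2, and you are replacing exons 5 to 10, so their coding sequences remain intact. A distant regulatory effect would have to disturb one enough to delay development by a day, which is possible but much less likely than an effect of the gene you disrupted.

The mutants also carry white+ while the controls do not, and backcrossing cannot remove that difference. White affects metabolism and behaviour, but a full day's delay concentrated in the second instar would be a surprisingly large effect of restoring it. An unrelated mutation is also unlikely after six backcrosses of two independent lines, although tightly linked donor background could persist.

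I would interpret the result as good evidence that ceng1A is needed for normal developmental timing, particularly progression through the second instar, while being dispensable for normal final size. Delayed ecdysone signalling is a reasonable hypothesis, though slower growth to a moulting threshold could give the same pattern.

Next, use the attP site to restore the missing exons and compare that line with an empty-vector integration carrying the same marker. Rescue would tie the delay to the deleted sequence. Then measure larval growth and ecdysone target expression through the second instar, and test whether feeding 20-hydroxyecdysone corrects the delay.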